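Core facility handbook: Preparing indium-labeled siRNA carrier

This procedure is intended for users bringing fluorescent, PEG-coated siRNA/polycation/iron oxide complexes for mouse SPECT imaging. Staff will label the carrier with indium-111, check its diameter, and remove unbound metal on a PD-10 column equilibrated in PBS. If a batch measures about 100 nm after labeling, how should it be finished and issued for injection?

The size check precedes the column, so it does not describe the issued product. Desalting in PBS leaves a second, micron-sized population in such complexes, a behavior known from one PEG-coated iron oxide platform labeled with stable indium.

1. Pool the particle fractions and hold them, even if radiochemical purity is high. Purity does not detect aggregates, which could lodge in lung capillaries.

2. Pass the pool through a sterile 0.22 µm filter, for example PVDF. This removes the large particles and leaves a single population around 80 nm. Expect to lose about a fifth at this step.

3. Assay the filtrate by fluorescence, calibrating with the same particles. The full procedure can lower concentration about twentyfold, making the stock value unusable for dosing. Report the result as carrier concentration, because it would not reveal selective siRNA loss.

4. Calculate volume as dose per kilogram × body mass ÷ filtrate concentration, which accounts for dilution and carrier losses together.

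5. Release the vial when that volume meets the animal protocol and provides enough activity for imaging.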